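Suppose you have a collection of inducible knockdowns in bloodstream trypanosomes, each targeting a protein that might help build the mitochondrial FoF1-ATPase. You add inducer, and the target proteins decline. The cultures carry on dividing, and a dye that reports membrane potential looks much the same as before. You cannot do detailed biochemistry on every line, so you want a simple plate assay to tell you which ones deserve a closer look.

Most of you would reach for oligomycin. But this enzyme has capacity to spare, and even severe depletion may only halve the oligomycin EC50, so milder defects vanish into noise. Instead, restrict its ATP supply by blocking the ADP/ATP carrier with carboxyatractyloside. Titrate into the millimolar range and divide the uninduced EC50 by the induced EC50. Strong knockdowns can shift tenfold or more. The evidence is thin and comes from structural subunits, so try both drugs on a known knockdown first, and confirm hits with native gels and a carrier blot.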